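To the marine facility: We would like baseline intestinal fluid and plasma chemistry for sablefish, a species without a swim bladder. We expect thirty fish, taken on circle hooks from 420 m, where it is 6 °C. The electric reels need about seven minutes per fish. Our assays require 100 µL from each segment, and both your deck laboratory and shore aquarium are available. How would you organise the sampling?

Reply: Barotrauma is the usual fear at that depth, but without a swim bladder there is no gas pocket to expand. What concerns us is that the specimens undergo something violent before anyone can sample them. Speed at the bench preserves only the state in which a specimen arrives, and a tube towed through liquid may arrive with some of that liquid in its leading end.

Your fish will be dragged upward at about 1 m/s, which probably pushes seawater into the gut. If it does, expect anterior Na⁺, Cl⁻ and osmolality to read high, Na⁺ perhaps severalfold, and Mg²⁺ to read low because seawater dilutes it. Posterior Na⁺ should change much less, although osmolality can rise substantially there too. Your baseline could thus show a convincing absorption gradient that resting fish lack.

We would therefore build the work around recovered animals. Ten fish would be sampled on deck and labelled as capture-affected. The other twenty would go straight into aerated seawater at 6 °C and be kept quietly ashore at that temperature. Since nobody knows the shortest adequate recovery, we suggest sampling at about ten days, three weeks and five weeks to see whether values have settled. Each batch needs at least four days unfed and undisturbed beforehand.

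For every fish, we would draw blood, euthanise, note the gut contents, collect the segments separately and spin out the solids. Your baseline would come from the recovered fish, once their values are steady and their gut fluid osmolality is close to that of their own plasma.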